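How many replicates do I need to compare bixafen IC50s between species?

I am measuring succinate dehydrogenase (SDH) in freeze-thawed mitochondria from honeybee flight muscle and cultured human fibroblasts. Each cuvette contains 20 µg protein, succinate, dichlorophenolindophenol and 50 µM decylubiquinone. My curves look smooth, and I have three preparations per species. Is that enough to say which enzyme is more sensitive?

The 50 µM decylubiquinone matters more than your replicate count. It competes for the site bixafen binds, raising the IC50 by a factor that need not be equal in bees and humans. Replication cannot remove that bias.

Switch to succinate:cytochrome c reductase without added quinone, and equalize uninhibited SDH activity rather than protein. Preincubate in phosphate buffer with 10 mM succinate, 0.3 mM cyanide and 3 µM rotenone, followed by bixafen at matched DMSO. Start with 40 µM oxidized cytochrome c, read at 550 nm, and fit malonate-corrected rates against dose.

Then titrate both species on 20 mM glycerol-3-phosphate, which reaches complex III through endogenous quinone independently of SDH. A much higher IC50 supports SDH as the target. With bixafen in honeybees the values can be close. If so, test glycerol-3-phosphate dehydrogenase and complex III separately, and report that both respiratory complexes may contribute.

How far quinone shifts SDH results is not well established. To see for yourself, spike partly inhibited and vehicle cuvettes with 80 µM decylubiquinone and look for reduced percent inhibition.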